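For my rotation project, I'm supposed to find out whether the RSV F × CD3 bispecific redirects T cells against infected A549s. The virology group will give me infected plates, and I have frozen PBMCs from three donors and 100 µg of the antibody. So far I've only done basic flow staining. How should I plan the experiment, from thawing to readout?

I'd run an antibody titration with all three donors, measuring A549 killing and T cell activation by flow. Pilot it with one donor first to learn the harvest and gating.

Ask virology for 96-well plates seeded at about 10,000 cells per well and infected at an MOI near 1 for 24 hours, with matching mock wells and spares to confirm surface F. The cultures remain infectious, so agree on BSL-2 handling and fixation with them.

The day before coculture, thaw the PBMCs quickly, wash in warm RPMI with 10% FBS, and rest overnight at 2 million per ml without IL-2. Budget about 15 million per donor to allow for losses, and aim for over 80% viability the next morning.

Replace the target medium with 100,000 PBMCs plus antibody in 200 µl. Use six tenfold dilutions from 1 µg/ml, in triplicate, on infected and mock cells, which will take under 10 µg altogether. Include targets alone, targets with PBMCs but no antibody, and PBMCs with antibody but no targets. Add anti-CD3/CD28 as an activation control and, if available, an irrelevant CD3 bispecific. Also test antibody on infected targets without PBMCs, because the F arm may neutralise virus.

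At 24 hours, freeze some supernatant for an IFN-γ ELISA. Collect the floating cells, detach the rest with Accutase and pool them. Stain with a fixable viability dye, CD45, CD4, CD8, CD69 and CD25, then fix and add counting beads. Gate T cells on CD4 and CD8, since the bispecific can interfere with CD3 staining. Calculate killing from live CD45-negative counts relative to matching PBMC wells without antibody, plotting each donor separately.

You're looking for dose-dependent killing and activation on infected cells, with little on mock. If you see activation without killing, extend to 48 hours. If syncytia make counts erratic, wash off the PBMCs and read CellTiter-Glo instead, since fused cells harvest poorly for flow.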